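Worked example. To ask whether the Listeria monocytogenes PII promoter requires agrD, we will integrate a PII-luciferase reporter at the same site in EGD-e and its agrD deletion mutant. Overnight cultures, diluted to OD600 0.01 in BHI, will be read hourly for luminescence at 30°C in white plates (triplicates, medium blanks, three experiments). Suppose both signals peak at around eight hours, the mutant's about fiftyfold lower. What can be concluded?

The signal passes from PII transcription through luciferase synthesis to light emission. Using the same reporter at the same site matches copy number and chromosomal context, and there is little reason for agrD deletion to alter luciferase folding or turnover substantially.

Light also depends on cell number, oxygen and metabolic energy. To explain the result, however, the mutant would need a combined deficit of about fiftyfold. Deleting agrD has little effect on growth in rich broth, and the shared peak time argues against a large delay. The decline after the peak may reflect metabolism slowing near stationary phase, so it need not mark promoter shutdown.

Finally, light leaking from bright neighbouring wells could inflate the mutant's weak signal. That would understate the difference and could not create it.

The supported conclusion is that PII requires agrD for full activity in BHI at 30°C, with the mutant retaining about 2% of peak reporter output. This fits positive autoregulation through the AgrD-derived peptide and AgrC/AgrA, although it does not itself demonstrate direct promoter binding. Rescue by agrD complementation would confirm that the deletion has not also disturbed the downstream genes.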